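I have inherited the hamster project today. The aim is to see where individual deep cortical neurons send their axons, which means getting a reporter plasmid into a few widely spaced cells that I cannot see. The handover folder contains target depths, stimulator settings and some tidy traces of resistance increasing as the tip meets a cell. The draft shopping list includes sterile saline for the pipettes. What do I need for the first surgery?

My first job is to replace that saline with potassium gluconate internal solution. Saline feels natural outside a cell, but in mice it can yield no expression despite good contacts, so those traces cannot reassure me. Sodium entering permeabilised cells might explain this, though that is untested. I will halt once resistance climbs 8–10%, release pressure and listen. Silent cells get single 2–5 ms pulses of 10–200 nA, and I will abandon any that never fire. Since I am extrapolating to hamsters, I will look for labelled neurons in a couple of brains before booking more.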